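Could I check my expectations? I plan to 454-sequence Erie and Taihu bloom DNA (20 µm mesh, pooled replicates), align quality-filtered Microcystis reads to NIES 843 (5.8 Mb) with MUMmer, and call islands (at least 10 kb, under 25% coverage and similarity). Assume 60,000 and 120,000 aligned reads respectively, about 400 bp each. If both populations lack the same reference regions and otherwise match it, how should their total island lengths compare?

Let's start with depth. For Erie we have 60,000 reads of 400 bp, or 24 Mb, which is about 4.1-fold coverage of the 5.8 Mb reference. Taihu gives us 48 Mb, or about 8.3-fold. The natural worry is that the shallower Erie sample leaves chance gaps that we then call as islands. If reads land roughly at random, the uncovered fraction is e to the minus depth, so we miss about 1.6% of shared sequence in Erie and 0.03% in Taihu. That is roughly 90 kb against 1.5 kb, which sounds substantial until we ask how it is distributed.

In Erie a read starts about every 100 bases, so those gaps are scattered and typically only about 100 bases long. A shared 10 kb window should receive around 100 reads, and to fall below 25% covered it would need only about seven or fewer. Chance essentially never does that, even across the whole genome. Real 454 coverage is more uneven than this model, but we would need a more than tenfold local shortfall sustained over 10 kb. Ordinary composition bias is unlikely to produce that in sequence that matches the reference.

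We should also look at the edges of the real islands, because sparser reads locate them less precisely. That uncertainty is on the order of a hundred bases per boundary, or a few percent at most of even the smallest island. It could tip a region lying right at the 10 kb cutoff into or out of the list, but would do little to the sum.

So we should expect nearly equal total island lengths, at essentially the same reference positions, with Erie perhaps marginally longer from boundary effects. Twice the reads will not halve the Taihu total, because both samples are already deep enough for islands defined this way.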